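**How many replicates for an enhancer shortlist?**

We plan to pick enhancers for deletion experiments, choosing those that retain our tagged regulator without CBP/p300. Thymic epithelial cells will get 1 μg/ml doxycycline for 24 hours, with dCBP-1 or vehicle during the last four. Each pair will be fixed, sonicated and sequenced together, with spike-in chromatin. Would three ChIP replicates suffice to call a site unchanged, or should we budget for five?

**Best answer**

Most people would worry about batch effects, but processing each pair together takes care of that comparison.

What concerns me is that you are degrading transcriptional coactivators while relying on transcription to supply your ChIP target. A perturbation that reaches a readout by a second route gets mistaken for an effect on the first. In Vibrio cholerae lacking efflux pumps, for instance, the iron-regulated gene hutA rises as though iron were scarce, when an envelope stress response is actually driving it.

Your second route is the transgene. Even a few hours of CBP/p300 degradation can increase its expression, although the evidence comes from one line. Sites where binding weakens could then look unchanged and enter your shortlist. Five replicates would repeat that bias, and spike-in normalisation would leave it intact.

Budget for a pilot before extra libraries. Measure nuclear tagged protein by quantitative immunoblot on your exact schedule. If the arms differ, titrate doxycycline separately under dCBP-1 until abundance matches vehicle. Start with three pairs at those doses, checking protein and depletion in every batch, and let their variability tell you whether you need more. Shortlist only sites that hold their signal at matched abundance.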